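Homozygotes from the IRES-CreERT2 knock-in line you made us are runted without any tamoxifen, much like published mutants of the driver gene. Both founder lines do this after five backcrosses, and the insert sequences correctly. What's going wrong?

Most likely the knock-in allele is hypomorphic. Even a correct IRES-CreERT2 insertion can reduce driver expression by disrupting the 3′ UTR or destabilising the transcript. Two backcrossed founder lines make off-target mutations unlikely, and the resemblance to known mutants argues against Cre toxicity.

Compare driver mRNA and protein in wild-type, heterozygous and homozygous littermates. Check also for a retained selection cassette, which can suppress expression and, if FRT-flanked, can be removed with a Flp cross. Failure to complement a null allele would confirm the diagnosis.

For experiments, breed heterozygotes to Cre-negative mates and include tamoxifen-treated Cre-only controls. One copy usually recombines well enough. If heterozygotes are also affected, switch to a 2A design, provided the protein tolerates extra C-terminal residues, or a BAC transgenic.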